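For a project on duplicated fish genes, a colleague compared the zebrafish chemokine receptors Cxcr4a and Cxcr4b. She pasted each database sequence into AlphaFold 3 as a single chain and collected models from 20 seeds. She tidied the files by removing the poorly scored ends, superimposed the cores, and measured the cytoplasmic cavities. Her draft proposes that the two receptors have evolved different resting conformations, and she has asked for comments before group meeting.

The proposal is premature, because the ends were removed after they could have influenced the prediction. Given an empty G protein site, AlphaFold 3 sometimes fills it with the receptor's own flexible C-terminus and builds the bundle to accommodate it. The tidied file then shows a confident, open core with no visible cause. Her two receptors might differ only in how readily the program inserts their tails. Whether that happened here is unknown, but the unedited files will show where the tails went.

She should locate helix 8 using related structures and the pLDDT profile, stop both sequences at aligned positions just beyond it, and resubmit them for about 100 models each. A second, slightly shifted cut will show whether the boundary matters, and helix 8 should remain folded in both.

She can then repeat her cavity measurements alongside the originals and known active and inactive structures. A contrast confined to the complete sequences points to the tails. One that remains supports a tentative proposal, which she could test by measuring basal signaling.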